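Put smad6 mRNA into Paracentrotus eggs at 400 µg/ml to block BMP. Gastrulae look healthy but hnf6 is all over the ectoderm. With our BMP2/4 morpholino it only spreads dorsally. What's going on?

Most likely Smad6 is blocking Nodal as well as BMP, since both use related Smads and selectivity is lost above roughly 220 µg/ml. The morpholino leaves Nodal to exclude hnf6 ventrally, whereas losing both signals lets nearly all the ectoderm default to ciliary band.

Check nodal at early blastula, or chordin or goosecoid at mesenchyme blastula, by in situ. All should persist in morphants but drop with smad6. SB431542 at 5 to 10 µM gives a useful Nodal-blocked comparison. If ventral markers survive, check your hnf6 background against uninjected siblings stained in parallel.

Then try 50, 100 and 150 µg/ml alongside your 400. Around 200 is borderline, and the limit can shift with injection volume and RNA quality. Blocking either pathway removes dorsal markers, so look for a dose that removes msx or tbx2/3 but spares chordin or goosecoid. If none separates them, stay with the BMP2/4 morpholino and confirm with one against Alk3/6.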